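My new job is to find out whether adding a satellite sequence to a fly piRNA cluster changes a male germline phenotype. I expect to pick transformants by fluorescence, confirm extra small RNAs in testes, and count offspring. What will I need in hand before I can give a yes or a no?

A no is the harder answer to defend. With Responder in 38C1, leaving 3xP3-DsRed in place hides the weakening of SD-Mad drive even while sequencing shows overexpression. That may or may not extend to my construct, so I'll start with a removable marker. If I want Kipferl loss as backup, I must first see it raise these small RNAs in replicate testis samples of my genotype.

I'll add loxP sites, cross to Cre, and confirm by PCR that the marker is out and the satellite is in. I'll score beside the marked stock and answer from the excised flies.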